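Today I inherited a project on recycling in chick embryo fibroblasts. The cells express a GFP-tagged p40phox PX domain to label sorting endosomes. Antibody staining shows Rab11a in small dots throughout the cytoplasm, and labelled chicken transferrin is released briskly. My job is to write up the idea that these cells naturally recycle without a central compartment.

Before I credit the species, I have to exclude the construct. Expressed PX occupies PI3P and can disperse Rab11a much as a Vps34 inhibitor does. Release can continue at full speed after the central compartment is lost, so brisk recycling settles nothing. Keeping only dim cells would not settle it either.

The decisive comparison is with untransfected neighbours, GFP alone and non-binding PX R57Q. I will load each with transferrin for 45 minutes, stain Rab11a and γ-tubulin, and image their full depth so that I catch clusters beneath the nucleus. Then I will plot the fraction of background-corrected Rab11a near the centrosome, and transferrin's overlap with Rab11a, against GFP brightness.

If only the PX cells lack a cluster, we created the phenotype. An hour of 3 µM VPS34-IN1 should then reproduce it in untransfected cells, provided EEA1 leaves their endosomes. If the controls also lack a cluster, the original idea survives. The probe effect is known from mouse fibroblasts, so I cannot assume either outcome in chick cells.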